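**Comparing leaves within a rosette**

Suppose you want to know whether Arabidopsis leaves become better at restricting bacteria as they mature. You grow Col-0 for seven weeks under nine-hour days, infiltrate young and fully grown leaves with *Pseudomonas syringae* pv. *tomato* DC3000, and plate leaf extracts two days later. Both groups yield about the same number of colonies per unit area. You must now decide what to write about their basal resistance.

So far, you can report only equal growth of this strain. Wild-type DC3000 can erase a real resistance difference, probably because its coronatine suppresses salicylic acid defenses. Coronatine acts inside the leaf, so infiltration does not avoid it.

Repeat the assay with an existing coronatine-deficient (cor−) mutant beside its parent, making the mutant your primary comparison. Use adult leaves beyond leaf ten from the same plants. Young leaves must still be dividing over more than half their area.

Infiltrate at OD600 0.0002 in 10 mM MgCl₂ and confirm matching day-zero counts. At 48 hours, take eight samples per age and strain, each pooling four discs from separate leaves. Perform three independent experiments.

For each strain, calculate D, the young minus mature difference in mean log₁₀ CFU/cm², with a confidence interval, and test the age × strain interaction. Positive D for cor− with near-zero D for wild type indicates mature-leaf resistance that the wild type overcomes.

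Findings vary among laboratories, so establish with a pilot whether your plants show this pattern.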